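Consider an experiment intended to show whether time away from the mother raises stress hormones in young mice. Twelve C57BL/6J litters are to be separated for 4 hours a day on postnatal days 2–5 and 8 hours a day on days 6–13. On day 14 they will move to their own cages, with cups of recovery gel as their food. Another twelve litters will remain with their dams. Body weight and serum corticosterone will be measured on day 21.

The treated pups will be lighter and have higher corticosterone, but this will not show that separation is responsible. Pups given the same schedule and weaned onto moistened complete chow stay near control values on both measures. The food is therefore part of the treatment, perhaps because gel supplies too few nutrients or calories.

To test separation itself, add litters that are never separated but are weaned on day 14 onto the same food. Compare litter means between the two early-weaned groups, since these differ only in separation. Report the product, formulation, amount, feeding window and chow access, and match them in any replication.

The choice of food follows from the purpose. Gel produces a diet-dependent rise and requires humane endpoints suited to underweight animals. Chow preserves growth, gives little or no rise, and needs a sample size estimated on chow, never from a gel effect.

For this experiment, keep the gel, add the third group, and credit separation only with any excess over the unseparated, gel-fed litters.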